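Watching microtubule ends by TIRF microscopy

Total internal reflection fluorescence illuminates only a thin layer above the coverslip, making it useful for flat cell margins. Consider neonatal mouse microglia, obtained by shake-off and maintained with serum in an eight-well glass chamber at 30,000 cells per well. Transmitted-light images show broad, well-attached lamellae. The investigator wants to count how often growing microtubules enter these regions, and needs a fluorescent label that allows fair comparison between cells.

The optics do not alter how these cells are best labeled. The off-the-shelf capsid AAV-DJ transduces them readily, and a single-stranded genome yields usable protein in one to two days. Following the general advice for microglia would mean preparing mRNA, or sourcing a specially evolved capsid and waiting about three times longer than necessary.

Coat the chamber with collagen IV, and use DMEM containing 10% FBS and 10 ng/mL CSF-1. Apply a CBh vector encoding an eGFP plus-tip peptide at 5 × 10^4 genomes per cell. Since volume is cells times dose divided by titer, each well takes 3 µL of a stock at 5 × 10^11 genomes/mL. Acquire movies after 48 hours, finishing by the fourth day in the chamber. Expression is typically low and similar among cells, so tips stand out against little background.

Because experience differs among laboratories, devote the first chamber to a threefold dose series around this value and score labeled cells and distinct comets. The vector is not expected to raise inflammatory markers, but verify this by qPCR alongside untreated and LPS controls.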